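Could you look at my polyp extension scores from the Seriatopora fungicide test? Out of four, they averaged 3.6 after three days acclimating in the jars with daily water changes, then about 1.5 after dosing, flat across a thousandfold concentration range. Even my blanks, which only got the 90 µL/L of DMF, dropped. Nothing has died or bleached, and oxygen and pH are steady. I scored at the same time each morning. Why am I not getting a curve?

The DMF is my best bet. Your blanks fell too, and if every jar got the same amount, retraction from the solvent could mask any fungicide response. Even under the usual 100 µL/L limit, DMF can make Montipora digitata eject its mesenterial filaments (digestive threads) without bleaching or dying, though Seriatopora may respond differently.

To check, acclimate fresh fragments as before and give about five jars each no disturbance, a sham seawater dose, or fresh DMF at 90 or 5 µL/L. Score blind from photographs beforehand and at 1, 24 and 48 hours, before touching the jars. Then score filament ejection under a stereomicroscope.

- If only the DMF jars drop or eject more filaments, it's the solvent.
- If the sham jars drop too, it's the dosing routine. Match the acclimation water changes, lids and flow, and allow longer before scoring.
- If even undisturbed jars drop, suspect time in the jars. Check ammonia and salinity, and improve water movement.
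- If none drop, suspect the old DMF or fungicide carryover into your blanks.

If it's the solvent, dose without it where solubility allows. Stir excess fungicide in seawater for 48 hours, let it settle and dilute the clear portion, or evaporate an acetone stock onto glass and stir with seawater. Either way, measure what dissolves. Otherwise, use stronger stocks to reach 5 µL/L if that proves harmless, or test DMSO, and premix into seawater so that no coral meets a concentrated plume. Repeat with seawater controls, plus solvent controls for any carrier, since this run can't show whether the fungicide has an effect.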